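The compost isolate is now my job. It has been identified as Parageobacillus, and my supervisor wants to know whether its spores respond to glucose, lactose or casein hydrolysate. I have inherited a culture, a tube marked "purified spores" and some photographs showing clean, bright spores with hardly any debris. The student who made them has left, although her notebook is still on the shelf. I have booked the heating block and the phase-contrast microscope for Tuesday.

Ordinarily I would boil an aliquot and add germinants, but that could give me a false negative if "purified" means ethanol treated. Ethanol already activates spores of this genus, and standard heating afterwards pushes sugar germination down to around 5% or less. Intervening washes offer no protection. So I must read her notebook first. If it mentions ethanol, the tube gets no boil. If it is silent, I will rely on fresh spores.

I need three independent preparations anyway. I will give them four days at 55 °C and check the incubator, because being 5 °C off can erase the response. So can harvesting after only a day or two, and waiting a week puts lactose at risk.

After washing in water, I will divide each preparation four ways:

- Portion A gets nothing further, and I expect it to stay dormant.
- Portion B gets an hour in 50% ethanol at 25 °C, then four water washes.
- Portion C gets half an hour at 100 °C, then ice.
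- Portion D gets B's treatment followed by C's, purely as a diagnostic.

My working protocol should come from B or C. D is worth including because the warning rests on limited evidence from one laboratory, and my isolate might differ.

I will start with 100 mM glucose, the likeliest to work, alongside sugar-free buffer at 55 °C. At time zero and hour four I will tally 100–150 spores per tube, with grey and dark both meaning germinated. For fraction p and count n, my standard error is √[p(1−p)/n]. Below roughly 5%, I will write "below quantification".

Spores that stay bright may well be alive, so I will spread those samples on rich agar. Once B or C responds, I can move to the other germinants and closer time points. I will reject no germinant on D alone.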